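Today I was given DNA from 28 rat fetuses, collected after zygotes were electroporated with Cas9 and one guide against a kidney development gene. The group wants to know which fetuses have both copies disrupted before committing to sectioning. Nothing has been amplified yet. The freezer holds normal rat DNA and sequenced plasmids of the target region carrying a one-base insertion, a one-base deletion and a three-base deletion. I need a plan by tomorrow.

I can look for loss of the normal allele with a primer specific to it. My worry is that at 1.5 mM MgCl₂ Taq can also amplify small indels, and I'd overlook real mutants. Most of my effort belongs in calibration.

First I'll amplify 400–500 bp around the cut from fetuses and controls. Anything without a product stays unscored, since that could mean failure or a large deletion.

My inner primer will cover 20 bases along the protospacer and finish on the first PAM base, which helps reject adjacent insertions. Its partner will have a similar Tm and sit 150–200 bp downstream.

Hotter annealing is enough in some labs and not in others, so I must try both temperature and magnesium against those plasmids. The gradient will use ordinary master mix for 16–30 cycles and include Tm +4 °C.

For magnesium, each 25 µl gets 10 mM Tris pH 8.3, 50 mM KCl, 200 µM dNTPs, 0.5 U Taq and 1 ng first-round product. I'll test 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂, holding carryover and dNTPs steady because both alter free magnesium. After one minute at 95 °C, I'll run 40 cycles of 95 °C for 15 seconds, annealing at or above Tm for 10 seconds, and 72 °C for 40 seconds.

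I want the concentration just above wild-type dropout, probably 0.8–1.0 mM, with three positive wild-type repeats and every mutant blank. If that proves too tight, I'll try a mismatch-discriminating Taq. Diluting normal into mutant template will tell me whether I detect about 1%, which matters for mosaics.

Finally, I'll run the fetuses beside wild type under standard and selective conditions. Those with an outer product and no selective band get sequenced, since in-frame changes might retain function. I'll warn the group that indels outside the five bases before the PAM can read as normal.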